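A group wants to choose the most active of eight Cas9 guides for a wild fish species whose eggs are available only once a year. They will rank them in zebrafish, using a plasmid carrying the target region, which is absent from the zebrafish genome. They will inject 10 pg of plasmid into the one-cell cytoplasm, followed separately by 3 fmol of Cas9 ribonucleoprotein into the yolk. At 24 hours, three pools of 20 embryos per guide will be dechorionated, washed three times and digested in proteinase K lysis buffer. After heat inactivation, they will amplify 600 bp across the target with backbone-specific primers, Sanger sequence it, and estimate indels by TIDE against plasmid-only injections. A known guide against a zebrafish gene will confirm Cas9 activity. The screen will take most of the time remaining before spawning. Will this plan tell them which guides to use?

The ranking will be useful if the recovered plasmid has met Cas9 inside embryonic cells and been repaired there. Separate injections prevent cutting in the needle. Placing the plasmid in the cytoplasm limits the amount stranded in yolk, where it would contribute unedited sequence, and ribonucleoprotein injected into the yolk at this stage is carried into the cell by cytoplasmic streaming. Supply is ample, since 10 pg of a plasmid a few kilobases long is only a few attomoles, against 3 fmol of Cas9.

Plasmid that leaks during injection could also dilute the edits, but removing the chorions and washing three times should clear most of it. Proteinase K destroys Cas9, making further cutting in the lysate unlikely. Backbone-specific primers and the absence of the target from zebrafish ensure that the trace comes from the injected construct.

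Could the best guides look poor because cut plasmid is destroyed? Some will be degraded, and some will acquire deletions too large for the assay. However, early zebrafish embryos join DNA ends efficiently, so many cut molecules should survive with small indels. That repair happens mainly in nuclei, though, and nothing ensures that most plasmid gets there. Copies remaining in the cytoplasm cannot be washed away, and whole-embryo digestion would send them into the PCR as unedited sequence. All eight guides could then sink into the noise even though the genomic control worked. The size of this dilution is poorly defined, but it has been found, in a small amount of experimental work, to be capable of hiding indels from Sanger analysis.

The plan is unreliable as written, so the group should extract from nuclei. The usual procedure homogenizes 20 washed embryos in 20 µL of cold buffer containing 20 mM HEPES at pH 7.6, 125 mM NaCl, 5 mM MgCl₂ and 100 mM glycine. After eight minutes at 10,000 × g, the pellet is resuspended in 200 µL and spun through 200 µL of 1 M sucrose in PBS for eight minutes at 5,000 × g. The sucrose step is done twice, all at 4°C, before proteinase K digestion.

A plasmid carrying the known guide's target should accompany the first injections. If the genome is edited and that plasmid is not, cytoplasmic carryover should be investigated before the remaining time is spent.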